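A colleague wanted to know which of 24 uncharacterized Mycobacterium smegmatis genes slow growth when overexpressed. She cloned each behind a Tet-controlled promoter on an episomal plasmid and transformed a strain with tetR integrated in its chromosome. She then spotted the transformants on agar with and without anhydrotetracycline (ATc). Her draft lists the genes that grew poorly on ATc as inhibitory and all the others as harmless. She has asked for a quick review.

Her reproducible hits stand, but the harmless list is premature. ATc does not necessarily lift TetR repression fully, so an induced gene can stay below the amount of protein needed to inhibit growth. More ATc or less repressor may not close that gap. She should transform every construct into cells with no TetR, where failure to form colonies is itself the more sensitive readout.

1. Electroporate equal amounts of each plasmid into one batch of TetR-free cells, including empty vector, a known inhibitor and a no-DNA control.
2. Transform the same preparations into the TetR strain. Normal yields without ATc rule out poor DNA.
3. Plate dilutions on selective agar. Divide each construct's colonies per microgram by the empty vector's in the same host, and repeat independently.
4. Start with a cutoff near 0.01, adjust it to replicate scatter, and repeat borderline cases. Expect inhibitors to fall roughly a thousandfold or more, while other constructs can fall about tenfold.
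5. Spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, with intermediate doses to rank potency. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can take over within a day.
6. Call a gene inhibitory if either test is reproducibly positive against empty vector, noting those found only without TetR. Reserve "non-inhibitory at the expression achieved" for genes that transform and grow normally without TetR and are negative on induction.
7. Sequence the promoter and insert from TetR-free transformants of the negatives. For important ones, compare tagged protein with a known inhibitor by Western blot, because protein can be scarce even when transcript is present.

Her revision should say that missing colonies cannot distinguish killing from arrest. The suggested cutoff rests on limited evidence, and only running both tests will show how many genes her screen missed.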